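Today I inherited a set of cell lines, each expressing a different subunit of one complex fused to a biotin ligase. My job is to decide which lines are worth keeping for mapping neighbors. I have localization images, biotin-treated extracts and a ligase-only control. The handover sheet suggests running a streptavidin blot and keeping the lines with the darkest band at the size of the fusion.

That rule could make me discard a working line. Signal roughly equals local amount × proximity factor × ability to accept biotin, and the last term can leave even the bait faint. I will keep lines whose fusions localize correctly and label other proteins above the control. Where an expected subunit goes unlabeled, I will examine the line in which it carries the ligase. If it marks the first bait strongly but barely marks itself or its untagged copy, it is probably a nearby poor substrate. Blanks in both directions would leave me undecided.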